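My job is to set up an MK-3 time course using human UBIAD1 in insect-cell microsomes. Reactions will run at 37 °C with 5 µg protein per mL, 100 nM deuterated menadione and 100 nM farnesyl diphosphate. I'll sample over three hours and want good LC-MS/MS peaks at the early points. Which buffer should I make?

My instinct is to add magnesium, as one does for UbiA-family enzymes. That means trusting a family habit, which can backfire when an additive's effect changes with the substrate. In these microsomes it does change: added Mg²⁺ depresses MK-4 formation from geranylgeranyl diphosphate, which runs best with none.

To lose signal that way, though, I would have to be using that long donor. Mine is farnesyl diphosphate, whose reaction, like that of geranyl diphosphate, is stimulated up to 30 mM at this donor concentration. Habit points the right way.

Findings aren't uniform across labs, so I'll confirm the magnesium response and pH in the ordinary pilot that any new preparation gets. I'll make up 100 mM Tris-HCl, pH 8.5, with 1 mM DTT and a conventional 10 mM MgCl₂, and go ahead.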